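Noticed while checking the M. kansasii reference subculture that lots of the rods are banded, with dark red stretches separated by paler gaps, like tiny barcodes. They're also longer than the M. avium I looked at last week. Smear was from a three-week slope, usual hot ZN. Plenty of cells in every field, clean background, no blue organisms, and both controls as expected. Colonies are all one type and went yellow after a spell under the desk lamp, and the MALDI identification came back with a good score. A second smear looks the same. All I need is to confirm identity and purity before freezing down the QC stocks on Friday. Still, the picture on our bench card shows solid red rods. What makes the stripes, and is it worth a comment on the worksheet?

The stripes are normal for M. kansasii, which is known for long, broad, cross-barred rods. Fuchsin is retained unevenly along the cell, and the pale gaps are generally attributed to storage inclusions, particularly lipid. This is often more obvious in mature cultures like your three-week slope. M. avium is typically shorter, and your bench card probably just shows a generic acid-fast rod.

Nothing here should hold up Friday's freezing:

- Identity is supported by the MALDI result, the yellow pigment after light exposure and the banding itself.
- Purity is supported by the single colony type and two matching smears with no blue organisms.

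It's worth one descriptive line on the worksheet, such as "Long, cross-barred AFB, typical of M. kansasii. No non-acid-fast organisms seen." Adding a photo of your smear to the bench card would save the next person wondering.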